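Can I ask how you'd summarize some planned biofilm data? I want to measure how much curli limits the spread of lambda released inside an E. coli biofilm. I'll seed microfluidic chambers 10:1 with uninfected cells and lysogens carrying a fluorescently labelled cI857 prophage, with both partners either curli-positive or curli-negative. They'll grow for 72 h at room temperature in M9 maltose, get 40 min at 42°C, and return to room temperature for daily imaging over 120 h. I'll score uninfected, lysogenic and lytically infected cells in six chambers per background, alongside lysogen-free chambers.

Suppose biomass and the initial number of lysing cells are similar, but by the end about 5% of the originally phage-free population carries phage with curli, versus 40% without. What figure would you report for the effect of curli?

Let's check the phage supply first. Lysogens start at about 9% of cells, so a rough burst of 50 would give up to five phage per susceptible cell. Forty minutes at 42°C is ample for induction, does not dismantle existing curli fibres, and is followed by cooling that permits new lysogeny. Similar biomass and initial lysis mean the two backgrounds get comparable doses.

Could saturation compress the difference? With 60% still phage-free, we are well below the overall ceiling. A simple Poisson correction gives 0.51 versus 0.051, or tenfold instead of eightfold. That barely changes the message, and clustered spread makes the correction doubtful anyway.

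We also need to consider who gets counted. Surviving seeded lysogens could matter beside a 5% signal, so they must be excluded, as your stated percentages assume. Cells that lysed and vanished are missing too, so our endpoint measures carriage and not cumulative infection.

We would report about eightfold lower phage carriage with curli among originally phage-free cells at 120 hours: 5% versus 40%, a ratio of 0.125. That is a relative reduction of about 88%, or 35 percentage points, with the uncertainty calculated across chambers.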